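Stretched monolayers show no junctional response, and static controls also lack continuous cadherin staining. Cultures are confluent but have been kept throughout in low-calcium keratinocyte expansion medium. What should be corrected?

Raise the calcium. Cadherins need it to bind, so keratinocytes in expansion medium can reach confluence without forming junctions that carry load.

At confluence, add sterile calcium chloride to a final 1.2 to 1.8 mM in both static and stretched cultures. Allow about 24 hours, and keep that concentration throughout the stretch. Confirm continuous E-cadherin at the borders on a spare membrane before starting. Use PBS containing calcium and magnesium for washes before fixation.

Calcium also triggers differentiation and slows proliferation, so keep the interval identical between runs and leave your stocks in low calcium. If too few cells remain cycling for your readout, try 6 to 12 hours. If staining stays patchy, extend to 48 hours and check the antibody on a known positive epithelium.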